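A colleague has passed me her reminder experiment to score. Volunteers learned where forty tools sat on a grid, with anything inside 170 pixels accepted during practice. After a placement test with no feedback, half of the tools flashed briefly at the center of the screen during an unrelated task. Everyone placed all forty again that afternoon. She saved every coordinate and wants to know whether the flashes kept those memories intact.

I'll measure how far each tool moved between its two test placements, then compare flashed and unflashed tools within volunteers, reporting accuracy alongside. Such forgiving practice leaves people remembering their own approximate spots, which the flashes presumably reactivate. A placement could travel around the true location without its error changing at all, so even baseline-adjusted accuracy can miss stabilization. Before comparing conditions, I'll check that most volunteers' afternoon placements average closer to their earlier answers than to the truth. If they don't, I'll stay with accuracy.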